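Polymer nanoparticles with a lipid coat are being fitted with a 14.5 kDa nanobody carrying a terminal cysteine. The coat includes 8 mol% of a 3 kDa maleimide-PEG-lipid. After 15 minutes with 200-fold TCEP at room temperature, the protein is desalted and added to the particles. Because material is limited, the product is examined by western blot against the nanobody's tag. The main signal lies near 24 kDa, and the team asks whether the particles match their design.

**1. Does the shifted signal show that the design was achieved?**

It shows only that the protein reacted. Tethering through the tail alone predicts 17.5 kDa, and a dimer predicts 29 kDa. The mass gained divided by the lipid mass is (24 − 14.5) / 3, which suggests three anchors.

**2. Where would the additional anchors attach?**

They probably occupy the two cysteines of the core disulfide, which TCEP can open despite their sheltered position. This happens before the protein meets any particle, so a maleimide-rich lipid coat poses the same risk as a liposome.

**3. How should the next batch be made and judged?**

Shorten TCEP exposure to 5 minutes, or keep 15 minutes and work on ice, then desalt without delay. Replace half the maleimide-lipid with methoxy-PEG-lipid. Blot quenched, unpurified samples beside the original preparation and free nanobody, avoiding saturated signals. Look for signal moving to 17.5 kDa without accumulating at 14.5 kDa. These settings are borrowed from liposomes, and the species may transfer unequally, so confirm proportions on a stained gel and test cell binding separately.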